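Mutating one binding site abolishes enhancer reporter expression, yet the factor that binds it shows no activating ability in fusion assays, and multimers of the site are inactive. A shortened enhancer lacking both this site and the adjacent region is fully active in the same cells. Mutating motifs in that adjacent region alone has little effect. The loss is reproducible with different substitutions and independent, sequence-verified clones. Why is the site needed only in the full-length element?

Most likely the factor is an antirepressor. The adjacent region inhibits the enhancer, the bound factor neutralises that inhibition, and other sites supply the activation. This explains why the factor does nothing in fusions or on multimers, and why deleting both pieces leaves full activity. Mutating the adjacent motifs alone would do little because their repression is already blocked.

The decisive experiment is to mutate the site and the adjacent motifs together in the full-length element. Compare wild type, each single mutant, the double mutant and the short enhancer side by side. Restored expression in the double mutant would strongly support antirepression. Since repressor sites can be redundant, mutate all the candidates at once, and also replace the whole region with neutral DNA of equal length in the site mutant, ideally using two unrelated fillers. If only replacement rescues, map the inhibitory sequence with 10 to 20 bp substitutions, always in the site-mutant background.

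If no discrete motif emerges, the region may instead favour a nucleosome that covers the activator sites, with your factor keeping it clear. The site mutant should then lose accessibility over the core and regain it when the region is replaced. Test this with integrated reporters, because transient plasmids are poorly representative of chromatin.

The other possibility is architectural: the factor bends DNA to bring together partners that the deletion has already placed close enough. Suspect this if deletion rescues but equal-length replacement doesn't. Insertions of 5 and 10 bp can reveal a dependence on helical phasing, and a matched promoter distance will control for simple proximity.

Finally, confirm that you have the right protein, since relatives often share a site. Depleting it should reduce the full-length reporter while sparing the short one and any rescued double mutant. If it doesn't, look for a redundant paralogue or an overlapping site for another factor.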